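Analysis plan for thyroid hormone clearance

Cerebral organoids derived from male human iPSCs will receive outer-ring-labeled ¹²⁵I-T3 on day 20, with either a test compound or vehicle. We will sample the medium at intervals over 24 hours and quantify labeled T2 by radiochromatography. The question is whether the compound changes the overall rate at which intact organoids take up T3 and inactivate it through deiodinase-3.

Labeled T2 appears in the medium after cells import T3, deiodinate it and release the product. Medium can miss deiodinase-2 in young organoids given T4, because no detectable labeled T3 emerges, and that question calls for sonicates. Our substrate is T3, and organoids of this age do release the resulting T2.

We will therefore sample medium as planned, subtract the T2 fraction in tissue-free wells, and compare T2 accumulation per mg protein per hour between treatments. We will report this as uptake and breakdown combined.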